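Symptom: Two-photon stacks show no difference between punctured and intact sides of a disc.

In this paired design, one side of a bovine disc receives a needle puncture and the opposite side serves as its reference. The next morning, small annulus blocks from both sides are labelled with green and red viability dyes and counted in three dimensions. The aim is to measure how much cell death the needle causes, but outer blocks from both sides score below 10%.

Pretreat new blocks with 1 mg/mL Collagenase P for 1 hour at 37°C, in serum-free, high-glucose DMEM, before they meet any dye. Without this, Calcein AM can leave viable outer annulus cells dark even in blocks a few millimetres wide. Ethidium continues to label dead nuclei, so tissue that would read near 90% after digestion reads a few percent. Deeper optical sectioning cannot recover unlabelled cells, and pairing cannot rescue a comparison with both sides near zero.

Follow with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1, serum-free, for an hour at 37°C in darkness. Rinse twice and acquire stacks straight away.

The intact side has also been cultured, so include a newly dissected disc and require about 85% green cells or better in each region sampled. Killed blocks should have almost none, although that says nothing about whether living cells are being detected. Support for this procedure comes from limited confocal work, so verify both controls on your microscope.

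Digestion may distort the needle track. For a continuous map around it, use MTT on undigested tissue, followed by cryosectioning and DAPI.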